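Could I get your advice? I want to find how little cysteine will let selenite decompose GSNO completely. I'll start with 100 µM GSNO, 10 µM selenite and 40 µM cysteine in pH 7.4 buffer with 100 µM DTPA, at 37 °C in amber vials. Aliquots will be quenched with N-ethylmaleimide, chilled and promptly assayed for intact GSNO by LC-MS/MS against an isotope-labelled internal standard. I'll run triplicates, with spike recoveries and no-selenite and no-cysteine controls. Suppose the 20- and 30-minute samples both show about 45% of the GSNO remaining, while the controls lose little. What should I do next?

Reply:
Matching values at 20 and 30 minutes would suggest that the reaction has stopped or become very slow, provided the plateau is not analytical. N-ethylmaleimide traps the thiols that keep the chemistry going, while your labelled standard and spike recoveries cover ion suppression and handling losses. DTPA, amber vials and the stable controls also argue against trace copper or light. I would trust the 45%, and would expect little from simply waiting longer.

Loss of intact GSNO need not mean decomposition, because cysteine can accept its nitroso group to form S-nitrosocysteine. That exchange requires no selenium, however, and your no-selenite control loses little, so exchange alone does not explain this result. It remains a risk as you raise cysteine, since excess thiol pulls the equilibrium away from GSNO.

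Why the reaction stalls is less certain. Reducing selenite takes about four thiols per selenium, which is exactly your starting ratio, and reduced selenium species can waste further thiol by reacting with dissolved oxygen. Running out of reductant is therefore the likeliest explanation. Those competing reactions also mean that you cannot safely scale 40 µM by the fraction decomposed and call roughly 73 µM the answer.

Alternatively, selenium may have ended up in an inactive elemental form. Adding cysteine or selenite to stalled mixtures could probe that, but you would still have to find the starting dose that works. A cysteine titration answers your question directly, and would reveal a selenium limitation if conversion stopped improving.

I would next run fresh reactions at 40, 60, 80, 100, 150 and 200 µM cysteine, keeping everything else fixed and sampling at the same times. Carry a matching no-selenite control at each concentration so that nitroso transfer is not credited to selenite. Then narrow the interval between the last dose that leaves measurable GSNO and the first that takes it below your quantification limit. I am fairly confident that this range will bracket your minimum.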